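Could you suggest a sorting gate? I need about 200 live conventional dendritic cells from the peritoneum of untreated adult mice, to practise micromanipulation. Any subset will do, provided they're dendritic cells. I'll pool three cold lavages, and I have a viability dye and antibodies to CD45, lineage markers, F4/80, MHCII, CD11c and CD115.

You'll be naming cells by their markers, which goes wrong when a second type shares the chosen pattern. A supposedly neuronal promoter in worms, for example, can also label ageing intestine.

The shared pattern in your sample is CD115 together with CD11c. That subset mixes macrophages with apparent dendritic cells, so a full census would require intracellular RELMα to split it. But you only need some dendritic cells, and in resting mice the CD115− CD11c+ population is reliably assigned by surface staining.

Use the conventional gate. Stain cold, select live CD45+ lineage-negative singlets, then take F4/80-low MHCII+ cells. Sort the CD115− CD11c+ fraction into medium until you have your 200.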